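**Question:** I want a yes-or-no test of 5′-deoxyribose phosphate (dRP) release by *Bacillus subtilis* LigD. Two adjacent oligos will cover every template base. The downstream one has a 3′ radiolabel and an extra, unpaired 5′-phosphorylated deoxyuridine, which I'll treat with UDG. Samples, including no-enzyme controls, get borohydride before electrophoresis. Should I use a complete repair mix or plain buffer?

**Best answer:** People usually worry about dRP falling off by itself, but your borohydride and blanks cover that.

Plain buffer does isolate one step of a multistep enzyme, and that can hide activity when an omitted step arranges the substrate for the next. On a UDG/APE1-cut duplex, this LigD releases dRP detectably only after filling the one-nucleotide gap, so there it needs Mn²⁺ and the templated nucleotide.

That failure requires a gap, however, and your oligos leave none. The upstream end already meets the downstream duplex, and release itself needs no metal.

Use plain buffer. Start with 60 nM enzyme and 0.5–1 nM DNA for 30 minutes at 30°C, and compare with your blanks.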